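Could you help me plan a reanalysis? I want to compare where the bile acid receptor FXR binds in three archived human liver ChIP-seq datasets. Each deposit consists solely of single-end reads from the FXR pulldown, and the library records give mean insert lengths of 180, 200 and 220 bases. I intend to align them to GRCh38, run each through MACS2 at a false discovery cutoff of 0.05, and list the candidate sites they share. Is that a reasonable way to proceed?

Your deposits contain only pulldown reads, so MACS2 will estimate background from the ChIP itself in all three. That gives you a consistent basis for the comparison.

Extra work is called for when a control library enters the calculation. In one human liver FXR dataset, supplying input DNA, which has had no antibody enrichment, makes MACS2 report about eight times more peaks at your cutoff. Someone using input should therefore call with and without it and examine the additions for the FXR binding motif. You have no control that could add peaks, so that exercise doesn't apply.

1. Align all three datasets to GRCh38 with the same mapping quality filter and duplicate handling, so that processing differences don't masquerade as biology.

2. Give MACS2 each library's recorded fragment length. For the first, run `macs2 callpeak -t liver1.bam -f BAM -g hs --nomodel --extsize 180 -q 0.05 -n liver1`.

3. Repeat for the other two, changing the file, the output name and `--extsize` to 200 or 220. Hold the cutoff, effective genome size and software version constant.

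4. Remove known artifact regions from each result using the GRCh38 blacklist: `bedtools intersect -v -a liver1_peaks.narrowPeak -b blacklist.bed > clean1.bed`.

5. Find shared sites by position. Run `bedtools intersect -u -a clean1.bed -b clean2.bed > shared12.bed`, then intersect that file with `clean3.bed` in the same way.

6. Report the surviving intervals as shared candidate binding sites, and state in your methods that every dataset was called without a control.

Calling them all this way is workable for the question you are asking. Go ahead with the three runs as planned.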